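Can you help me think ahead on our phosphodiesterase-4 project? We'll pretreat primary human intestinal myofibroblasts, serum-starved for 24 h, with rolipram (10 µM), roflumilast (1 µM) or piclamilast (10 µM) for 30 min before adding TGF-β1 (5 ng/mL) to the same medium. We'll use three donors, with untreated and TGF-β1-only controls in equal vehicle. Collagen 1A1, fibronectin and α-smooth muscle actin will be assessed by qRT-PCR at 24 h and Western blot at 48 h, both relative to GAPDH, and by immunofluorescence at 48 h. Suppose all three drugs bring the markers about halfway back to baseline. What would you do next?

I'd take that as good evidence that PDE4 inhibition partly blocks TGF-β1-driven activation, and move on to concentration-response curves, mechanism and function.

Could the reduction be an off-target effect at these fairly high concentrations? All three drugs would have to share it and produce it to a similar degree, despite rolipram having a different scaffold from the two benzamides. Their known common target is much the simpler explanation. These doses should inhibit most PDE4 activity, so the matching halfway response probably marks the ceiling for this approach under your conditions.

First, titrate each drug down into the nanomolar range, counting cells alongside. Roflumilast and piclamilast should be considerably more potent than rolipram, and the curves will give you a working dose.

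Next, follow the cAMP signal. Measure cAMP or phospho-CREB within the first hour, test whether PKA inhibition restores the markers, and see whether a little forskolin or PGE2 deepens the suppression, since PDE4 inhibitors depend on ongoing cAMP production. Phospho-Smad2/3 and a Smad reporter will help place the effect at the receptor or further downstream.

Finally, measure collagen deposition and gel contraction, and try adding the drug after 48 hours of TGF-β1 or to cells from Crohn's strictures. Your pretreatment design addresses prevention, and activity in already activated cells would be the strongest reason to take roflumilast into an intestinal fibrosis model.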